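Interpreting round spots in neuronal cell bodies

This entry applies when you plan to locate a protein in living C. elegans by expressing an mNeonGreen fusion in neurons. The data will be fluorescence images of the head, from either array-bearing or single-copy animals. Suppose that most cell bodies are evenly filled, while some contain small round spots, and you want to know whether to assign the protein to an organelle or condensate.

A quick assignment could give a diffuse protein a compartment it never occupies. mNeonGreen itself collects into foci in some of these cells.

Do not rely on lower copy number, which leaves weaker foci, or on tagging the other end, since the foci need no partner. Avoid substituting mCherry, which aggregates in vivo.

To assess the spots, image free mNeonGreen under the same promoter, at the same level, in the same neurons and at the same age. Inspect plenty of cells. A resemblance makes the spots suspect but does not prove them false.

To resolve the question, retag with monomeric EYFP at comparable expression, even if the control is smooth. Verify A206K, because ordinary EYFP is not equivalent. The monomeric form alone stays diffuse in young adult head neurons despite overexpression. Spots that remain are independent of mNeonGreen. If they disappear, use an antibody against the untagged protein to distinguish an artefact from an acidic compartment that quenches EYFP.

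Until retagging or staining reproduces the spots, report them as possible tag artefacts.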